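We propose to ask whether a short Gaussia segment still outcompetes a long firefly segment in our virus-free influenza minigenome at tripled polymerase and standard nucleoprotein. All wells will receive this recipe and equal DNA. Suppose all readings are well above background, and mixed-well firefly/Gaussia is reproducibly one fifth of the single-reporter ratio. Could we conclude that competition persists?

Your reference wells are themselves treated, and a depressed reference can disguise a deficit. Cold skin before flight, taken as normal, hides torpor in bats this way. Here, extra polymerase without nucleoprotein may well lower firefly alone, probably through nucleoprotein shortage, making competition look eased while output falls.

That would undermine a claim of rescue, but you ask only whether competition remains. A weakened firefly reference pushes your score upward, so it cannot explain a value far below one. Both sets of wells also share the same support recipe. I would run this as written and, given that result, conclude that competition still favours Gaussia at this dose.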